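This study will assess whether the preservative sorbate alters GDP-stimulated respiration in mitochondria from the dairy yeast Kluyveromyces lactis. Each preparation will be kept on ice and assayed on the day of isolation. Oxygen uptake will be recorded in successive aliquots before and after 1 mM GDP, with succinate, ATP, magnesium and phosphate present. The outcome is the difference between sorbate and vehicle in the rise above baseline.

Each preparation's first GDP trace will be untreated and reported separately. In baker's yeast, stimulation can fall from about 2.3-fold initially to a lasting 1.25-fold, a step that counterbalancing cannot cancel within a preparation. That evidence comes from one laboratory and strain, so we will check whether our species behaves similarly.

Vehicle traces will begin 15–30 minutes later and continue until two consecutive increments agree within assay repeatability. Only the ensuing balanced sorbate and vehicle runs will enter the estimate. A final vehicle trace will test whether the plateau persisted.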